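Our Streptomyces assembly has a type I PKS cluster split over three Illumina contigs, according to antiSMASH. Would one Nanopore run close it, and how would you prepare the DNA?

Yes, very probably. Repetitive PKS modules break short-read assemblies, and one MinION run is ample. Aim for 50 to 100-fold coverage with a read N50 above 20 kb.

Harvest young mycelium from TSB with 0.5% glycine at 24 to 48 hours. Digest with lysozyme (2 mg/mL, 37 °C, 30 to 60 minutes) and RNase A, then proteinase K and 1% SDS at 55 °C. Salt out, extract with chloroform and spool from isopropanol, using wide-bore tips and no vortexing. A high molecular weight kit also works. Look for A260/280 near 1.8 and A260/230 above 2.

Use a ligation library and super-accuracy basecalling, assemble with Flye and polish with your Illumina reads using Polypolish. Check that long reads span both joins before rerunning antiSMASH.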